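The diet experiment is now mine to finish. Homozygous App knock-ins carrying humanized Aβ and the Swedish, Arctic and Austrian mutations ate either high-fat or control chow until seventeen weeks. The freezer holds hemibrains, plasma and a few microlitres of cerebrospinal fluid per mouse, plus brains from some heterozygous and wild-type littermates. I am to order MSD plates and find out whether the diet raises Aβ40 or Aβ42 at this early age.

Order the 4G8 V-PLEX panel, and add a 6E10 plate to test against it if funds allow. I am writing down why, because someone will point out that Arctic falls in the stretch 4G8 binds. That is true, but it does not establish which kit sees less. The antibody may still bind well enough, and background and access to the epitope count too. For young homozygous brain, the reported advantage goes to 4G8. It can pick up N-terminally truncated forms that 6E10 misses, though that is an untested explanation. With just one laboratory's assertion behind the ranking, I cannot say how large the gain will be.

My bench sequence is as follows.

1. I will homogenize in Tris-buffered saline, spin for an hour at 100,000 g, save the soluble fraction and give the pellet three hours in 5 M guanidine.
2. I will pool homozygote extracts by fraction so that both plates receive identical material.
3. My titrations will start at neat for soluble extract, 1:20 for guanidine extract, 1:4 for plasma and roughly 1:25 for cerebrospinal fluid. The heavy dilutions used for plaque-laden brain could lose my signal.
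4. I will match the guanidine in my standards, starting at 250 mM for the 1:20 samples.
5. Taking Aβ40 and Aβ42 in turn, I will keep the kit that quantifies furthest down the series with acceptable linearity and spike recovery.

The mutation matters again when I interpret the numbers. If reading = k × true concentration, k should drop out of the high-fat/control fold change in homozygotes. It also drops out of Aβ42/Aβ40 if the peptides share it, so that ratio goes beside the concentrations. Heterozygotes mix mouse and mutant Aβ, and I cannot assume cancellation there. Although 4G8 lets me measure the wild types, absolute genotype comparisons must wait for matching synthetic calibrators. None of this chooses my antibody for staining or blots.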